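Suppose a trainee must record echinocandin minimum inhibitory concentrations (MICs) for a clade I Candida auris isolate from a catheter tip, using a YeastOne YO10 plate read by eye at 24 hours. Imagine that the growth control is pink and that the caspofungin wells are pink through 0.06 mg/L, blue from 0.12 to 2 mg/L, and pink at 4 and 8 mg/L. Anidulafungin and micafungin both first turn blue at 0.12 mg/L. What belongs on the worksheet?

**1. When does caspofungin color give a falsely resistant result in this organism?**

The known problem is a row that stays pink from end to end. About a third of clade I isolates with wild-type FKS1 produce one, as do true mutants. Such rows are read at about 50% growth reduction, although that method's performance across laboratories isn't established.

**2. Does that apply here, and what is the caspofungin MIC?**

It does not apply, because this row turns blue. The usual endpoint is the first purple or blue well, which gives 0.12 mg/L. Pink returning at 4 and 8 mg/L does not move that endpoint, whatever its cause, so there is no need to estimate growth.

**3. What else must be checked before the worksheet is complete?**

Caspofungin alone can miss resistance, so anidulafungin and micafungin are read by color for every isolate. Either one above 0.25 mg/L would flag a possible mutant. Both are below that level here. The trainee should record 0.12 mg/L for all three drugs, using the ordinary color endpoint.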